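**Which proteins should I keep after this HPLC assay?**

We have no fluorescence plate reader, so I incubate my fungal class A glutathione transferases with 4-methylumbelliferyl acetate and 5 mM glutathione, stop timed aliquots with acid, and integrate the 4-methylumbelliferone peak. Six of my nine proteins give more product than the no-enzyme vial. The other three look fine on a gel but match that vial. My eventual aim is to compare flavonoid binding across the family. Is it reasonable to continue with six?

Repeat the incubations without glutathione for all nine, and score that series in its own right. Fungal class A enzymes can hydrolyse this ester slowly on their own. Glutathione boosts certain isoforms and pushes others below detection, so your present series cannot tell an inactive protein from a suppressed one. This happens in the vial, whichever detector you use.

Start with 2 µM protein and 200 µM ester in 30 mM Tris-HCl, pH 8.0, and sample over an hour. Without glutathione, expect only a small fraction of the ester to be converted. Give each series its own no-enzyme vial, as glutathione releases product too, and keep the delay before injection constant. Retain any protein whose peak grows clearly faster than the corresponding blank in either series.

Run a mock purification to check for host esterase, and confirm that you get more product than enzyme. Then measure flavonoid inhibition with glutathione left out. Suppressed isoforms are promising for this, because the ester probably occupies a ligand pocket overlapping the glutathione site, although that overlap is only inferred from kinetics.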